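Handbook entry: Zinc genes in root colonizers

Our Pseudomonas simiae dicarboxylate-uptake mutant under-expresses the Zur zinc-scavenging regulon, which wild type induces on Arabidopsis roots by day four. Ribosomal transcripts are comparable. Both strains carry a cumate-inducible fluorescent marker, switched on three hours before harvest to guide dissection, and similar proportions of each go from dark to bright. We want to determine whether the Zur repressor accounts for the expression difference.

1. Delete zur in both backgrounds, because this directly tests whether the repressor holds the genes down. You can start here because the mutant induced its cumate marker normally at harvest. General quiescence can mimic repression when an uptake mutant has stopped responding in its host, but these cells are demonstrably responsive.
2. Measure a Zur target by RT-qPCR in all four strains in zinc-replete culture. This confirms that each deletion releases repression.
3. Repeat the measurement on day-four roots with independent biological replicates. If the double mutant rises to the level of the zur single mutant, the difference depends on Zur. If it stays low despite derepression in culture, look for another cause.
4. Complement the transporter and, separately, provide a carbon source that the mutant can import. Restored expression implicates nutrient shortage, although it does not prove direct signaling to Zur.
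5. Compare where the strains sit on the root, because different local zinc supplies could also produce a Zur-dependent difference.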